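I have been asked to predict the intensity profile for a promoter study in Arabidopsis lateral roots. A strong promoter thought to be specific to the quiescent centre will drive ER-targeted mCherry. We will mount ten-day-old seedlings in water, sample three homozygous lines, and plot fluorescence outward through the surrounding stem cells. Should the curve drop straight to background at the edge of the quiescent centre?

A sharp drop assumes that everything made in one place stays there. With an abundant, persistent label, a small travelling share can make quiet neighbours look active. I remember that puromycin, used to tag fresh protein, can give signal in distant axons even when only cell bodies receive it, possibly because tagged protein is carried there.

My equivalent of the cell body is the quiescent centre, joined to the stem cells by plasmodesmata. The curve may therefore have shoulders even if the promoter is perfectly specific, and we could wrongly report stem-cell expression. I cannot predict their width.

The particular trouble is that ER-targeted constructs can also yield free mCherry, which moves between cells and gives a convincing gradient across independent lines. Before plotting, I'll collect thin sections through stem-cell nuclei at high magnification, letting the quiescent centre saturate if necessary. If their nuclei and cytoplasm are filled, while a shorter exposure shows ER in the source, I'll label the shoulders as probable mobile protein. I'll assign expression only to cells with clear ER signal, allowing for protein inherited through division.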